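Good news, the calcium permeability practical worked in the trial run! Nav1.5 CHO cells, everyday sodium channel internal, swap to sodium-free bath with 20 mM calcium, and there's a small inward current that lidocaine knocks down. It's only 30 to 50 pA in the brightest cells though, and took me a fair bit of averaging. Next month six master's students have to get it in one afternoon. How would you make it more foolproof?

I'd make the signal bigger, starting with the internal. Everyday recipes are mostly cesium, often with about 10 mM sodium. Both flow outward through Nav1.5 in sodium-free bath and oppose your calcium current. Cesium permeates only slightly, but that can matter with a signal this small.

1. Replace both with impermeant N-methyl-D-glucamine (NMDG): 150 mM NMDG, 4 mM MgATP and 5 mM EGTA, at pH 7.3 with HCl. The gain in your cells is uncertain, so compare current size and seals against your old internal beforehand.
2. Hold at −120 mV for full availability, and preload a protocol that averages 20 leak-subtracted steps to your best test voltage.
3. Have students start in sodium bath and keep only cells with several nanoamps, which is a better guide than brightness.
4. Wash until the current plateaus, since leftover sodium also gives a lidocaine-sensitive inward current. Confirm in rehearsal that replacing calcium with magnesium removes your signal.
5. Finish with 1 mM lidocaine and 10 Hz trains, compared with identical control trains, for an obvious block.

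If it's still marginal and you can get the plasmid in time, the selectivity filter mutant K1419E is much more calcium permeable and makes a nice comparison with wild type. Check its expression first.

On the day, getting seals will probably be the bottleneck, so work in pairs, plate spare coverslips and keep your trial recordings ready for anyone who needs data to analyze.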